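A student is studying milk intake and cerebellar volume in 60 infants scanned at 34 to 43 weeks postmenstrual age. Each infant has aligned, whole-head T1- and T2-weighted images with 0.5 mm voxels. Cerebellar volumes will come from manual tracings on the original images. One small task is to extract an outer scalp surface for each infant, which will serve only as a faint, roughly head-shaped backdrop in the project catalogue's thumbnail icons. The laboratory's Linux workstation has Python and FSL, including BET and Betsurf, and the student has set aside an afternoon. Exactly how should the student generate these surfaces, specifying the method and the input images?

We only need something that looks like a head at thumbnail size. The cerebellar volumes come from tracings on the original images, so a scalp that is a few millimetres off cannot affect the milk analysis. What we could lose is the afternoon, if the method fails grossly or needs adjusting for each infant.

Betsurf is tempting because it is installed and we have both contrasts. However, its usual pipeline depends on brain extraction and registration to an adult template, followed by a search for skull and scalp boundaries. Our heads are small, with thin skulls and immature tissue contrast. It might cope, but we would risk troubleshooting steps whose purpose is to separate layers we don't need.

The boundary between head and air is much easier, and a threshold finds it without assuming any anatomy. On T1, scalp stands well above background, even allowing for less fat in the youngest infants, so T2 adds little. Dark skull and fluid will leave internal gaps, but closing and filling should remove them. Brightness differences between scans are handled by scaling the threshold to each image. Detached padding disappears when we keep the largest component, and a blunted ear or a bit of neck won't matter in a faint icon. We can also downsample, making sixty heads a quick batch.

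Let's use Python on the T1 images alone, with nibabel, SciPy and scikit-image. Resample to 1 mm, smooth with a 1 mm Gaussian sigma, and threshold at 10% of each image's 99th percentile. Keep the largest component, close with a 3 mm radius, fill holes in each axial slice, zero-pad, and run marching cubes at 0.5. We can be confident that this will do for icons.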